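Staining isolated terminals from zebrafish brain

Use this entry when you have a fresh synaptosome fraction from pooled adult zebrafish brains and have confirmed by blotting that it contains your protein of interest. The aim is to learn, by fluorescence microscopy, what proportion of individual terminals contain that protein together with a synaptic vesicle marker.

1. Limit pelleting and delays, because even unfixed terminals aggregate.
2. Fix for 10 minutes in PBS containing 2–2.5 mM ethylene glycol bis(succinimidyl succinate) (EGS). Formaldehyde clumps suspensions despite brevity, chilling and quenching.
3. Add 50 mM glycine for 30 minutes at 4°C to inactivate EGS.
4. Allow one hour on polylysine glass. Its positive charge captures the negative particles without centrifugation or crosslinking.
5. Compare sizes with unfixed material, since the evidence is qualitative and from mice.
6. Before scoring colocalization, examine separately dyed aliquots mixed before processing. Dual-colored particles suggest aggregates.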